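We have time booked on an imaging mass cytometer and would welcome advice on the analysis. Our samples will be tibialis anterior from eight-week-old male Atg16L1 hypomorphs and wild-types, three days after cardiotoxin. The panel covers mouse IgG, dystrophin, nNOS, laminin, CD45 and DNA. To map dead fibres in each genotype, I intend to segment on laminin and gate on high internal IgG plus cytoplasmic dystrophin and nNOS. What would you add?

Add shape and neighbourhood to the gate, because all three markers will also capture fibres that are probably alive. Hypomorphs have a broad IgG-positive zone outside the day-3 lesion, with internal dystrophin and nNOS, which wild-types lack. Its extent has been pictured rather than measured. By day 6, that zone is IgG-negative and both proteins have returned to the sarcolemma, below wild-type levels. Switching to metal tags won't remove the overlap.

First view a whole adjacent section stained for IgG and nuclei, so that your acquisition covers both the lesion and the outlying muscle. Then split the IgG-high gate. Fibres with normal area and outline, peripheral DNA signal and no surrounding CD45-positive infiltrate belong in a leaky population. Damaged fibres amid infiltrate belong in the necrotic one.

Reserve some day-6 mutants and uninjured mutants, and stain both for embryonic myosin. Small, centrally nucleated fibres indicate replacement only above the uninjured background. If the outer zone has been replaced, combine the two populations. If it is intact, map only the necrotic population as dead.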